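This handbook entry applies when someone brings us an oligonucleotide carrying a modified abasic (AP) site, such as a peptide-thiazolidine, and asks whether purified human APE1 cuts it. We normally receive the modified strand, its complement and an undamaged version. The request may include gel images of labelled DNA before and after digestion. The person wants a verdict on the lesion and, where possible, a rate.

Bands on these gels arise from several processes: incision of the adduct, rapid cleavage of contaminating AP DNA, and exonuclease trimming. Their intensities also reflect the buffer. At 10 mM magnesium, micromolar APE1 can leave a real substrate almost untouched.

1. Make both buffers, because changing magnesium matters more than adding enzyme. Standard buffer is 20 mM HEPES-NaOH pH 7.5 with 10 mM MgCl2. Nucleotide incision buffer is 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2. Each needs 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Account for stock EDTA, which easily sequesters 0.1 mM magnesium.

2. Anneal at the last moment, because thiazolidines revert faster in duplexes. Use 60 fmol of 5′-labelled strand and 200 fmol of complement per 10 µl, for ten minutes at 4°C.

3. Titrate 0.1 to about 600 nM APE1 at 30°C, sampling at 0, 5, 10, 20, 30 and 40 minutes. Expect saturation near 10–20 nM in low magnesium. Past the plateau, add time, since a step after binding appears limiting.

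4. Check adduct stability in low magnesium without enzyme, and with enzyme when 10 mM EDTA replaces magnesium. Include AP and lesion-free duplexes to check activity and specificity.

5. Run 20% urea-PAGE and quantify the adduct's share of each lane, since the product band also contains cut AP DNA. The slope of ln(fraction remaining) against time is −k, and the half-life is 0.693/k. Fit separate phases individually.

6. Repeat using a 3′ label, because exonuclease pausing can imitate incision. Look for an adduct-bearing fragment running more slowly than the AP product.

7. Record "substrate" if that fragment appears and adduct loss exceeds controls. Record "resistant" only if long incubations with excess enzyme fail in both buffers while AP DNA is cut. Always name the buffer.

The expected saturation comes from one short peptide in one sequence, so find your own plateau. This assay does not establish repair in cells.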